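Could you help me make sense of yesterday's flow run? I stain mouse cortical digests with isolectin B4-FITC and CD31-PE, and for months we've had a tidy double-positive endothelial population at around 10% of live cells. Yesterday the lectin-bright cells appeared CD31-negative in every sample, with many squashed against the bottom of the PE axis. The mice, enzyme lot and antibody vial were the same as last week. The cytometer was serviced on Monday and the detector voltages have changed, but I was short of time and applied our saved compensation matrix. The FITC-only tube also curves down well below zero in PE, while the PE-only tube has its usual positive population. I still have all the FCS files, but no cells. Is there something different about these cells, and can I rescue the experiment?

This is almost certainly overcompensation, and you should be able to rescue it from the files. The saved matrix only applies at the old voltages and is now subtracting too much FITC signal from PE. The brighter a cell is for lectin, the further it is pushed down, so your endothelium looks CD31-negative. The FITC-only tube diving below zero shows this directly, and the normal PE-only tube indicates that the antibody and detector are working. Nothing here suggests that the cells have changed.

Most digital cytometers store uncompensated values with the matrix attached separately. In FlowJo or your usual software, remove the old matrix and calculate a new one from yesterday's FITC-only and PE-only tubes, plus the unstained and any other single stains, including the viability dye. Check in the file metadata that controls and samples share the same voltages, and that the positives are on scale and at least as bright as your samples.

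With the new matrix, the FITC-positive and FITC-negative cells in the FITC-only tube should have about the same median PE signal. View this on a biexponential axis, since a log axis piles negative values against the edge. Then apply the matrix to every sample and redraw the gates, and I'd expect your double-positive population to return at around 10%.

If a control proves unusable, run compensation beads with the same fluorochromes at yesterday's exact settings soon. Antibody-capture beads won't bind the lectin, so use a FITC-conjugated antibody as an approximate substitute. The main things that would prevent a clean rescue are saturated signals or files exported with compensation permanently applied, in which case re-export the originals from the cytometer.

Percentages should remain comparable with earlier runs, but don't compare raw fluorescence intensities across the service. For future runs, recalculate compensation whenever the voltages change.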